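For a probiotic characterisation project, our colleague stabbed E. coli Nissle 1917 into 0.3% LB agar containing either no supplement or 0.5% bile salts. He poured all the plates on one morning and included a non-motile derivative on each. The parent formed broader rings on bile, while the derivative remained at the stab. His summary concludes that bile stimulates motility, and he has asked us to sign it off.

The conclusion goes beyond these plates. Bile salts can make 0.3% agar softer at a fifth of his concentration, easing the passage of swimmers. His non-motile control could stay put in either gel, so it does not settle the matter.

The most valuable addition is video of cells grown and observed in broth with and without bile. He should compare the percentage swimming and their track lengths per unit time.

He should also check his own bile, since support for softening is qualitative and comes from a single preparation. Using sterile gels at incubation temperature, he can find which of 0.30%, 0.35%, 0.40% and 0.45% bile agar lets a standard bead sink as far as the control does in equal time. He should repeat the assay there and at adjacent concentrations, with and without bile. Ring size must never guide the match.

Transferring gently washed, bile-grown cells to plain plates beside untreated cells gives another fair comparison, though recovery could conceal an effect.

Today we can approve only a statement of greater spreading with an undetermined cause.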